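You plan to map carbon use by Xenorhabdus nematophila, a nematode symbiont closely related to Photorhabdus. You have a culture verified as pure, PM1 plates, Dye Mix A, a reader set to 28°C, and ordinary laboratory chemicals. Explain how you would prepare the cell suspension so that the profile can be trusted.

Contamination is the familiar danger, but purity has already been established.

The suspending liquid remains open, and it enters every measurement. Any assay of living activity assumes that its background lets the cells work. Where that is untrue, usable substrates score as negative across the board.

In Photorhabdus, Biolog's standard IF-0a reportedly inhibits growth and respiration, and tested strains couldn't use inorganic nitrogen. The cause is unknown, so kinship justifies only a suspicion that Xenorhabdus would also give a falsely sparse profile.

I would first compare IF-0a with the substitute used for Photorhabdus, ammonium-free M9 salts at pH 6.8. Both would receive identical cell densities, 1× dye, 0.05% Casamino Acids and a carbon source that the strain is known to use. If colour is comparable, I would keep IF-0a. If IF-0a is weaker, I would adopt M9, starting with 0.05% Casamino Acids for carbon plates. Later nitrogen plates would instead get 20 mM mannose, provided that this strain uses it.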